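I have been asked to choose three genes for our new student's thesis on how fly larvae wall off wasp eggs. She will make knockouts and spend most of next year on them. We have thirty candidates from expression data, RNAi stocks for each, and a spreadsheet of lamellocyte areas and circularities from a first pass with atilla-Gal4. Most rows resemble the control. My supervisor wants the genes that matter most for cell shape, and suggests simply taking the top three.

A ranking is only useful if the proteins were actually removed, and I can't tell that from this sheet. The atilla driver starts during differentiation, and lamellocytes arise in roughly two days. A stable protein could survive that window and put our best gene at the bottom.

I'll therefore repeat the pass with Tep4-Gal4, Bloomington 76750, before committing her year. Although filed under progenitor drivers, it is active in lamellocytes too, and more strongly than atilla-Gal4. That advantage rests on reporter signal, and the value of earlier expression hasn't been isolated, so I shouldn't promise extra hits.

Each candidate gets at least two hairpins, crossed at 25°C to the driver carrying UAS-Lifeact-GFP. Every batch gets luciferase RNAi and Cdc42 RNAi, with frl or Rac2 as a backup. Unless the positive control turns stellate, I won't rank that batch. Arp2/3 and WAVE can't do this job, because their shape defects appear in plasmatocytes and not in lamellocytes.

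After infestation, I'll take only third instars, since the larger, longer cells of prepupae could pass for hits. The bled cells will spread for an hour on glass coated with 0.5 mg/ml concanavalin A, followed by fixation, phalloidin and anti-Atilla. I'll tabulate area and circularity, using 4π × area / perimeter². Dorsal ruffles get their own column, or I'd miss anything behaving like capping protein.

Depletion is known to work for Frl and WAVE, but I must check our targets wherever antibodies allow. I want nearly blank lamellocytes beside stained plasmatocytes, with normal Atilla and GFP. Unverified negatives will be marked as unresolved. If a cross produces few lamellocytes, I'll suspect a progenitor requirement and revisit it with a later driver.

Genes whose hairpins agree will then go through an encapsulation assay, because an odd shape doesn't establish failed defense. I'll pick her three after that.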